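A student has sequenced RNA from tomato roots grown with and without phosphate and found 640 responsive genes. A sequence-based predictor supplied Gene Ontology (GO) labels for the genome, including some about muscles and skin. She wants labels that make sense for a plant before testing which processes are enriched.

Such labels arise because predictors transfer functions between similar proteins, including those of animals.

**1. Why not delete every term forbidden in plants, with its descendants?**

Real root biology would disappear. Curators have assigned epidermal cell fate specification to root genes, although its ancestor, epidermis development, has been marked as never occurring in green plants. The frequency of such conflicts is unmeasured, so she should count them in her release.

**2. How should she choose the allowed terms?**

She should collect experimentally supported terms from all green plants, add plant-only terms, and add every ancestor. She then reads the annotations behind each taxon conflict, keeps real plant processes, rejects apparent predictions carrying manual evidence codes, and recomputes the ancestors. Every experimental annotation lost needs a justification.

**3. What happens to predictions outside that set?**

She replaces each with the most specific allowed ancestor on every upward path, recording the original. A muscle label may thus preserve a useful hint about the cytoskeleton. These replacements enter the enrichment analysis as hypotheses.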